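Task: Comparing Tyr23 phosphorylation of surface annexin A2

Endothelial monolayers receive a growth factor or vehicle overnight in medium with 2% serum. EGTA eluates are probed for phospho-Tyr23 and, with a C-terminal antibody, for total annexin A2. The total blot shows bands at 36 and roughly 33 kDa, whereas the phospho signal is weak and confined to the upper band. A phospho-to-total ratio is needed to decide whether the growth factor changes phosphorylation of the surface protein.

**Likely cause:** N-terminal clipping can remove Tyr23, so the ratio reflects proteolysis as well as phosphorylation. Inhibiting plasmin alone is unlikely to fix this. A chymotrypsin-like activity, probably from serum, can make most of the 33 kDa band, while plasmin yields an almost identical fragment.

**Remedy:** Repeat the incubation with freshly added 30 µM chymostatin plus 0.66 µM α2-antiplasmin present throughout. Adding them at harvest is too late. To follow newly displayed protein, first strip for 20 minutes at 4°C with 10 mM EGTA in calcium- and magnesium-free Hank's solution.

**Verification:** Run wells with neither inhibitor and with each separately, and load stripped-cell lysate to mark full length. A sharper or displaced fragment suggests continuing cleavage. Calculate the ratio only when the C-terminal blot is nearly empty below 36 kDa.

**Cautions:** Blot the medium too, because plasmin inhibitors can increase release of membrane-bound annexin A2. Support for this remedy is qualitative and comes from one endothelial line, so repeat the controls whenever the cells or serum lot change.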